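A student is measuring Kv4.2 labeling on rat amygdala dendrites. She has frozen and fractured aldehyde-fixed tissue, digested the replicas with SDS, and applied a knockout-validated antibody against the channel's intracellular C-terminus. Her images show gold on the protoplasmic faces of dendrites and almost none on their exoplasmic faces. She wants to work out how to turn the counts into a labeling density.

The calculation follows from how a replica forms.

1. Fracturing splits the bilayer. The leaflet next to the cytoplasm provides the protoplasmic face (P-face), and the outer leaflet provides the exoplasmic face (E-face).
2. Carbon and platinum stabilize each leaflet and its proteins. SDS removes the underlying tissue, exposing cytoplasmic domains beneath P-face replicas and extracellular domains beneath E-face replicas.
3. An antibody therefore normally labels one face, and only that face's area belongs in the denominator.

Choosing the face from the immunogen fails when an antibody labels the opposite side in processed tissue. K57/1 does this in fixed rodent brain, labeling the P-face although it was raised against an extracellular Kv4.2 loop.

This student's antibody targets the intracellular C-terminus, and her gold lies on the predicted face. The usual calculation applies:

Labeling density = P-face particle count / P-face area examined − background density.

She can estimate background from neighboring E-faces, average the dendrites within each rat, and report particles per square micrometer.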